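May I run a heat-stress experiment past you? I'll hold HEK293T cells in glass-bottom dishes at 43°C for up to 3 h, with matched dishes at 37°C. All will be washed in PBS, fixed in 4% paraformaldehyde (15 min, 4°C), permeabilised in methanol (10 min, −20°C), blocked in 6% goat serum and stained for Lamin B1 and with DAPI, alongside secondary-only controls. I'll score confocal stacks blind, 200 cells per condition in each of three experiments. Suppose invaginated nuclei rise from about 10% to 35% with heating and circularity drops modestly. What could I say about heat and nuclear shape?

Let's follow a dish through the protocol and look for anything that could wrinkle heated nuclei more than control nuclei.

We start with glass and PBS. HEK293T cells grip glass weakly, and washing, especially without calcium and magnesium, can lift them, so heated dishes may lose more cells. Could that selection give us the result? To turn 10% into 35% purely by losing smooth nuclei, we would have to lose about 70% of all cells while retaining every invaginated one. That would be obvious, and damaged, rounded cells are more likely to leave first, which would tend to shrink the effect.

Next come cold paraformaldehyde and methanol. Cold slows crosslinking and destabilises microtubules, while methanol extracts lipids and can shrink nuclei. But the lamina is a stable protein network that we have already fixed before the methanol arrives, and both groups receive the same treatment. Some shrinkage could shift absolute circularity, but selectively creating folds in an extra quarter of heated nuclei is unlikely.

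Then we add serum, antibodies and DAPI, which arrive too late to remodel a nucleus. Heat could alter Lamin B1 staining and make existing folds easier to see, which secondary-only controls would not reveal. However, we would have to be missing about two-thirds of the folded nuclei in controls. That is implausible with a clear lamin rim in confocal stacks, where we can trace each fold to the envelope and check it against DAPI.

So we could say that holding HEK293T cells at 43°C for the time scored alters nuclear shape, raising the invaginated fraction from about 10% to 35%, or 3.5-fold, and modestly reducing circularity relative to 37°C controls. The design supports that conclusion. It leaves open whether the change is reversible and whether heat acts on the lamina directly or through the cytoskeleton and cell rounding.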